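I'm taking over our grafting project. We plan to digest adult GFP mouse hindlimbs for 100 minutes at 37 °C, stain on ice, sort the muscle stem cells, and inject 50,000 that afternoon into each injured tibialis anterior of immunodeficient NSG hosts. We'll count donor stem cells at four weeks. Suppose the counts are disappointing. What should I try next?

Most people would suspect rejection, but these hosts lack functional T, B and NK cells.

I'm more interested in how long the cells spend alive and under rough treatment before their test begins. Cells sense preparation and can change state in response. Yeast bearing the adhesion protein Als5p become stickier after just one spin and resuspension, probably because force clusters the protein, so even a wash changes what gets assayed.

Our equivalent is the warm digestion. I'd expect it to depress the counts, and I could waste months blaming the donors or my injections. Skipping culture doesn't protect the cells, and the ice arrives too late.

Digestion itself is known to activate p38 and JNK in these cells, lowering survival and engraftment. So I'll put 10 µM SB202190 and 2.5 µM SP600125 in the digestion, red cell lysis, staining, sorting and collection buffers, with one-tenth strength at harvest and in washes. After 20 minutes of digestion I'll move released cells into ice-cold buffer with both inhibitors, then give the fragments just 20 minutes more in fresh enzyme.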